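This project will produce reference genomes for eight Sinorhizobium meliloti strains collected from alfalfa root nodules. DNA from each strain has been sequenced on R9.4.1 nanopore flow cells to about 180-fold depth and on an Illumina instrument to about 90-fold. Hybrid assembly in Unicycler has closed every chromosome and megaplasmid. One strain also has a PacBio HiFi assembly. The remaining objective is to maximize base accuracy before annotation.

Every assembly will pass through three stages.

1. We will confirm that Illumina coverage is even, because errors introduced in the next stage may survive where it is thin.
2. We will apply one round of medaka, using the basecaller's matching model.
3. We will finish with four rounds of short-read NextPolish.

Stage 2 is expected to raise errors from tens to thousands, and this will not be grounds for dropping it. The added errors are largely homopolymer indels that stage 3 removes. In exchange, medaka repairs sites, probably in repeats, that short reads cannot. We anticipate a final count in single figures, whereas NextPolish alone would tend to leave a few dozen.

Because support for this order comes from another species, we will also finish the HiFi strain without medaka and align both final versions to its reference with MUMmer. We will mask reference positions with depth or mapping quality below 40, or a second allele at least 40% as abundant as the first. Substitutions and indels will be counted separately and multiplied by assembly length divided by aligned length.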